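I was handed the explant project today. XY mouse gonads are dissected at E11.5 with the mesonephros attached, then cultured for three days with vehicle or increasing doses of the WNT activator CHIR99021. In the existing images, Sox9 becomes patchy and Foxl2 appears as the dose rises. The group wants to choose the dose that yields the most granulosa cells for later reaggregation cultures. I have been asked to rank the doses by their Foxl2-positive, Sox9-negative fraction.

A quick ranking could reward the dose that makes the most supporting-like cells (SLCs). When Znrf3 loss raises WNT signalling in XY gonads, these Pax8-expressing cells expand, gain Foxl2 and apparently extend past the rete, so trimming that region would not protect me. I don't know whether a drug does the same in culture, and I need to check.

First I'll stain every dose for Foxl2, Sox9, Pax8 and Nr5a1, the last to delineate somatic tissue. The attached mesonephric tubules provide my Pax8 positive control. My cutoff must come from negative-control background, though, because Foxl2-rich SLCs carry the weakest Pax8.

I'll keep separate tallies for the two poles, the centre and the mesonephric edge. Foxl2 with Pax8 means a possible SLC, Foxl2 with Sox9 but no Pax8 means mixed, and Foxl2 with neither means candidate granulosa. Adjacent sections get Col18a1/Sulf1, since the SOX9/FOXL2 pair understates mixed identity.

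Then I'll draw two dose curves: 100 × candidates / gonadal somatic cells, and the same using all Foxl2-positive, Sox9-negative cells. If they favour different doses, the choice depends on ambiguous cells. Even agreement is provisional, because this scheme is unvalidated, other cells can express Pax8, and precursors or very faint SLCs can look like candidates.

Before we quote a yield, I want single-cell RNA sequencing of individual explants at the shortlisted doses, clustered with XX and XY controls matched for strain, stage and culture. I'll count granulosa cells, SLCs and precursors separately, and check that control testes have few mixed cells.

Finally, I'll rank genes by ROC area for control granulosa cells against other XX cells, adding them to a generalised linear model and keeping those that improve cross-validation until it levels off, probably at 25–50 genes. I'll build a Sertoli equivalent from XY controls and plot both scores for each supporting cell. A high granulosa score within an SLC cluster won't count towards yield.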